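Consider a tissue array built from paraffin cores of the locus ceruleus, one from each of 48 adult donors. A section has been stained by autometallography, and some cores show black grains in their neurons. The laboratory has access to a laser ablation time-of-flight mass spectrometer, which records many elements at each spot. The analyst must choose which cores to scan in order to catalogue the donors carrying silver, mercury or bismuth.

Every core should be scanned, on a section adjacent to the stained one. Although the stain responds to far less metal, it develops only reactive inorganic deposits. The spectrometer registers an element whatever its chemical form, and this holds for any mass analyser. In this nucleus, allow for half or more of the unstained cores to contain a metal, usually silver. That expectation rests on little evidence, so measure it on the array itself.

Stain a known positive alongside the array. Read the maps blind, set thresholds from blanks and surrounding tissue, and discount signal at core rims. Classify each donor as positive by both techniques, stain alone, map alone or neither. Divide the map-only count by all unstained cores, and attach a binomial interval.

Retain stain-only donors, whose deposits may lie below the instrument's limit. Where both results are positive, the mapped element need not be the one in the grains. Restain a neighbouring section after potassium cyanide treatment, observing cyanide precautions. Loss of grains supports silver, while persistence suggests mercury or bismuth.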